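Can a control be spoiled before the experiment starts? Candida yeast that cannot make trehalose die when diluted in saline for counting, probably from osmotic shock. Dividing by untreated counts corrects this only if all groups lose the same fraction. Routine preparation can thus affect living samples unequally and create a false difference.

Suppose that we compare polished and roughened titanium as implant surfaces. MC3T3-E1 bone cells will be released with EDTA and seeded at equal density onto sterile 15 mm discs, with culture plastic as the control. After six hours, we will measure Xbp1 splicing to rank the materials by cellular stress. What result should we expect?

Again the measurement closely follows handling, whose effects may differ between groups.

| Yeast assay | Titanium assay |
|---|---|
| Dilution | Replating |
| Extra deaths | Extra splicing |
| Unequal losses | Possibly unequal spreading |

Expect splicing even in the plastic control. On titanium the size is unknown, but suspect that whichever finish encourages more spreading will look more stressful. A good material could be rejected.

On culture plastic, passaging alone makes this line splice Xbp1, peaking around six hours and returning to baseline by 24. The response tracks spreading. Changing the diluent can protect the yeast, but substituting EDTA for trypsin gives no such protection here.

Seed at least a day before sampling. Because recovery on titanium is unmapped, first measure each surface at 3, 6, 9 and 24 hours, against subconfluent 48-hour cultures on the same material. Rank the finishes at one shared time, after all have settled.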